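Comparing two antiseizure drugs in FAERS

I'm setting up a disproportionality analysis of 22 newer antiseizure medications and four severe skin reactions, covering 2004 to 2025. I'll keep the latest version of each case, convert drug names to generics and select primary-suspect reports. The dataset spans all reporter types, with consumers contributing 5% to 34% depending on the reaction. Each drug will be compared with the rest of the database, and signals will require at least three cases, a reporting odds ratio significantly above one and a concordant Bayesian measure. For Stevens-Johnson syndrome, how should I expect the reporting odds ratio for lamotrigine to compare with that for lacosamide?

It helps to follow the patient who generates the report. Someone starting lamotrigine absorbs it within hours, but in a susceptible person drug-reactive T cells take days to weeks to expand. Usually within the first two months, particularly with rapid titration or valproate slowing clearance, those cells attack keratinocytes, and fever, mucosal erosions and blistering follow. The recently started drug with a boxed warning is then named primary suspect. Someone starting lacosamide is far more likely to report dizziness or double vision, and only rarely Stevens-Johnson syndrome.

Is the patient really in that state when the report is written? A person warned about lamotrigine may stop at the first spots, recover and still report Stevens-Johnson syndrome. But consumers supply at most about a third of reports for any of your reactions. Even if their share were somewhat higher for lamotrigine and all were wrong, removing them would cut its ratio by perhaps half. Erasing a roughly tenfold gap would require about nine in ten lamotrigine cases to be false, with no such error for lacosamide.

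Attribution also matters. If the patient takes both drugs, lamotrigine will probably get the blame, and its reputation encourages reporting. Your primary-suspect filter will therefore tend to widen the gap, but it is widening a real clinical difference.

Expect lamotrigine's reporting odds ratio to be much higher, roughly in the tens, comfortably meeting all your signal criteria. Lacosamide's should be around one to the low single digits and may or may not qualify as a signal. Restricting to healthcare professionals should preserve that ordering, though the size of the gap describes reporting and cannot be read as a relative incidence.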